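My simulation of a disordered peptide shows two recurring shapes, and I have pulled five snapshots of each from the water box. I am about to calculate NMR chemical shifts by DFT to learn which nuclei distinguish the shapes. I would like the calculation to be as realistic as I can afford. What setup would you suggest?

Remove all the waters and use continuum solvent alone. Five snapshots cannot average out frozen water positions, whose noise can mask most differences between shapes. Absolute amide proton shifts will suffer, but that offset largely cancels.

Start with an empirical predictor such as UCBShift-X, which may discriminate as well as DFT or better. Test every nucleus regardless of atom type, keeping those whose means differ by over 3.29 pooled standard deviations. Reports from different labs conflict, so try several residues with and without waters and compare the noise yourself.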